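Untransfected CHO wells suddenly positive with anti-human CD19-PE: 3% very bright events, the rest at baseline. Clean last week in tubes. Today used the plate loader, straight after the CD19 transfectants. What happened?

Almost certainly this is carryover of CD19 transfectants through the plate loader. A small, very bright population on a clean baseline fits stray positive cells, whereas nonspecific staining usually shifts or smears the population.

Check today's files. Carried-over cells should match the transfectants in PE intensity and dwindle across successive negative wells. Then clean the probe and run freshly stained untransfected cells in a tube. If that's clean, run leftovers from an unsampled negative well by tube, if you have one. Positives there point to splashing or shared tips during staining. If even the fresh sample is positive, gate out dead cells and, if it persists, thaw new parental stock.

Next time, run negatives first, increase the probe wash, and put two buffer wells after bright samples.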